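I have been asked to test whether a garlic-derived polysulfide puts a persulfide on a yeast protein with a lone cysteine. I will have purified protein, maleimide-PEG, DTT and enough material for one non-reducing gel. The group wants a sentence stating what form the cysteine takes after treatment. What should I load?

Normally I would load labeled protein with and without DTT and call a reversible shift a persulfide, but that pair can hide a dimer band. Polysulfide-treated single-cysteine SoxR gives that shift even when it runs wholly as a dimer unlabeled, and my protein might too. I will therefore load treated, unlabeled protein beside the pair. If it is monomeric, I will accept the persulfide reading. If it shows a dimer that labeling erases, I will report support for sulfur incorporation and leave the earlier form unassigned.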